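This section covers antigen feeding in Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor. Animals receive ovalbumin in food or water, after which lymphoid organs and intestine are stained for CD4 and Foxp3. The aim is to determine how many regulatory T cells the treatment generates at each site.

1. Measure untreated mice in every tissue studied. Their intestinal Foxp3+ percentage can surpass wild type even with essentially no thymic and few splenic Tregs. Laboratories disagree on this, so check our colony.
2. Compare chow with purified diet, and match the base diet between treatment groups. Purified diet reduces this background without eliminating it.
3. Record absolute counts, because high percentages can represent few cells.
4. Examine the thymus to judge origin, because these gut cells can resemble thymic Tregs by Helios, Neuropilin-1 and DNA demethylation.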